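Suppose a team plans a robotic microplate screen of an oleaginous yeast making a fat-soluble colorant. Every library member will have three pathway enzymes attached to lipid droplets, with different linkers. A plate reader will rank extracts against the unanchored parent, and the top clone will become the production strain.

What could this ranking miss? Every clone might trail a single fusion. For prodeoxyviolacein in Saccharomyces cerevisiae, multiple anchors can deliver under half the best single fusion's yield while still beating the parent.

Which strains should be added? Add singly anchored ones, beginning with the enzyme whose substrate is most hydrophobic, typically the last. The penalty appears in some labs and not others, so this yeast needs checking.

Which clone should be chosen? Regrow the leading combination, leading single fusion and parent in matched triplicates. Choose the single fusion unless the combination produces more.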